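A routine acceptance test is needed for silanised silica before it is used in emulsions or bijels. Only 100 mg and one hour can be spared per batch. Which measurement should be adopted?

Adopt a small emulsion test against a retained good batch, since it reflects wetting and dispersibility together.

Prepare three vials, each with 20 mg of silica and 2 mL of liquid, using your working oil at 40, 50 and 60 vol%. Fix the pH, the phase in which the silica is first dispersed, and the mixing, such as two minutes of sonication followed by one of vortexing. After 30 minutes, check emulsion type by adding a drop to water, and photograph the droplets under a microscope.

Accept batches that match the reference in type, show no coalesced layer, and give droplet sizes within about 25%, refining that limit with experience. Creaming is harmless.

For bijels, use the remaining 40 mg to confirm that it disperses in the precursor. For surfactant-free solvent-transfer bijels, also check that the batch's last aqueous pH, recorded during workup, matches the reference, since silica left acidic can wet normally yet give much coarser pores.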